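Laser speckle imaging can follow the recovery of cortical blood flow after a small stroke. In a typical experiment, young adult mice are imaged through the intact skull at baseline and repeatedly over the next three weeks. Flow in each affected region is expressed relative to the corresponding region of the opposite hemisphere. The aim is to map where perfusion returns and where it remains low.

A flaw in the window looks black on a flow map, much like poorly perfused tissue, and a flaw on the healthy side spoils the reference. Cyanoacrylate and methacrylate cements tend to create such patches because they set spontaneously, trapping air and developing drying artifacts. Norland Optical Adhesive 61 (NOA61) is preferable because it remains workable until ultraviolet exposure.

The bone needs no chemical pretreatment. EDTA does not appreciably improve the view of vessels, while skull cleared with urea and detergent commonly turns cloudy within weeks.

With the mouse under anesthesia and analgesia, proceed as follows.

1. Glue a plate around both hemispheres on clean, dry bone, sparing the field. Let it dry for about ten minutes.
2. Deposit a little NOA61 in the middle. Flooding the well makes it cling to the rim and lie unevenly.
3. Clear any bubbles and lower a coverslip about 10 mm wide and 0.15 mm thick.
4. Fill the edge gaps with a fine tool, leaving the upper face clean.
5. Examine the whole field under magnification and remove all remaining air. The adhesive's advantage depends on this step.
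6. Shield the eyes and cure until solid, usually two to five minutes at 310–330 nm. Establish the time on a spare drop, since excess exposure adds heat.
7. Cap the window, cement around the plate, and replace the cap after each session.

On the day of surgery and at least weekly, map 1/K², where K is local standard deviation divided by mean intensity. Divide artifact area by window area, using prestroke maps to help identify defects. Assess clarity separately in 530 nm images by masking rim and artifacts, applying Otsu thresholding, and calculating the percentage of vessel pixels. Omit obscured sites and their counterparts from ratios.

Mild haze may develop after two weeks, older skulls may clear less well, and durability beyond four weeks is uncertain. Outcomes differ among laboratories, so first verify stability in animals without strokes.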